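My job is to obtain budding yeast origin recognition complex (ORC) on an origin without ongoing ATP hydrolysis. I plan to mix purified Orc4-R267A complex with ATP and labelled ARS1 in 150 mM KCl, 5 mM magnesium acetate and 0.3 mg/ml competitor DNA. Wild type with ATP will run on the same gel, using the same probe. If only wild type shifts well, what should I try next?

Most people would suspect the probe, but a good wild-type shift would clear it. I should rather question my reliance on a variant that is supposed to be selective. One structural element often serves several functions, so removing it can cost more than advertised. The S94A mutation, used to detach the gene regulator YAP from its partner TEAD, also loosens its association with SRF, and TEAD gets credit for responses it doesn't drive.

My mutant is meant to lose hydrolysis and keep origin binding. If it loses both, I could waste weeks repurifying it, or decide that the complex I want cannot exist.

In fact R267A does lose both under these conditions. Its reputation comes from milder footprinting, whereas in stringent gel shifts it shows none of the roughly sevenfold ATP stimulation of wild type. Next I'll use wild-type ORC with ATPγS in the same buffer, expecting a shift close to the ATP lane. If incubations run long, I'll measure the analogue's slow turnover.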